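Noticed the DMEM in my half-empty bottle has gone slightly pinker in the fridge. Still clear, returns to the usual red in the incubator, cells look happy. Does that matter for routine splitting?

No, that's fine for routine splitting. As the bottle empties, CO2 escapes from the medium into the larger air space, so the pH rises slightly and the phenol red turns pinker. The incubator's CO2 reverses this, which is why the usual color comes back.

Keep using it, cap it tightly, and warm only what you need. If you get through bottles slowly, nearly full 50 mL tubes will hold their pH better. For delicate jobs such as thawing or low-density plating, give the medium 15 to 30 minutes in the incubator in a dish or vented flask first. I'd only replace the bottle if it turns cloudy, stays purple after equilibrating, or is past its usual life, about four to six weeks once supplemented.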